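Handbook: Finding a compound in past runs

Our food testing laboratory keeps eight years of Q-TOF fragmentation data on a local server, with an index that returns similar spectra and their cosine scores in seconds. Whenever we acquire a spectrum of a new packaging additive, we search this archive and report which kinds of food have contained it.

1. Fetch every hit's original scan, setting aside any that are missing. Indexes can omit contradicting peaks, so their scores only nominate candidates.
2. Pair unfiltered peaks one-to-one within 0.02 Da and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities. Include all peaks in the denominator, so unexplained fragments lower the score.
3. Count only hits above 0.7 with at least three matched ions, because most candidates may fail and spot checks cannot remove them.

Skip this only if recomputing a random subset shows that the server already scores raw spectra.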